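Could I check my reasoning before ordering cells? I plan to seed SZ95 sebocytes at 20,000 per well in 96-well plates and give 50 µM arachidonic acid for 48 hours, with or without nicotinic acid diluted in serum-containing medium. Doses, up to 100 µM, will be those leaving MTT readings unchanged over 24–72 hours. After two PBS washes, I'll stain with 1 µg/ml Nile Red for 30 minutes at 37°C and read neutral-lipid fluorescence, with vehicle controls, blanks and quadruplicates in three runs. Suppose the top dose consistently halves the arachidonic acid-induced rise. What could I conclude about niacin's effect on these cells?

Nile Red fluorescence per well depends on cell number as well as lipid per cell, so could niacin be causing death that MTT misses? MTT can overlook early apoptosis, but death sufficient to halve the response over 48 hours should depress it by 72 hours, and your doses leave it unchanged. Nicotinic acid at 100 µM is also a mild exposure for cultured cells, so toxicity is an unlikely explanation. You could conclude that niacin reduces arachidonic acid-induced neutral-lipid accumulation in SZ95 sebocytes by about half, at a dose with no detectable loss of viability. That describes stored lipid, whether through uptake, synthesis or breakdown. I'd order the cells.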